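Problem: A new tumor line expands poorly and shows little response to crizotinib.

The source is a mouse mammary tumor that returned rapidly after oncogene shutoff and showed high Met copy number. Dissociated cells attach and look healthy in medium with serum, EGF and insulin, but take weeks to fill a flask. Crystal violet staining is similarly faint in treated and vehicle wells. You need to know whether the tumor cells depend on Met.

**Likely cause:** The culture may be short of hepatocyte growth factor (HGF). Although familiar amplified human lines signal without this ligand, other amplified cells can need it and may have obtained it from stroma. The usual additives may not stand in for it. With vehicle wells hardly growing, similar staining cannot establish resistance.

**Remedy:**

1. Restart from fresh or viably frozen digest, with 250 ng/mL recombinant HGF present from the moment of plating. Adding it later cannot restore cells already lost. Use inducer-free DMEM with 10% serum, 1% glutamine stock, 1% penicillin/streptomycin, 10 ng/mL EGF and 5 µg/mL insulin.

2. Maintain a smaller companion flask lacking HGF.

3. Run Met qPCR on the tumor and early passages, normalizing to a reference gene and normal tissue. Falling values point to overgrowth by other cells or loss of the amplicon.

4. Freeze stocks, then reduce HGF to the lowest level that sustains both proliferation and copy number. The initial dose is workable but has not been optimized.

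5. Take starting counts of this line and a non-amplified one. Give each vehicle, HGF, 500 nM crizotinib, or HGF with crizotinib for three days. Work out doublings as log2(final count/starting count), pairing drug and vehicle at equal HGF.

6. Check by blot that phospho-Met increases with ligand and decreases with inhibitor.

**Interpretation:** Growth that requires HGF and is removed by crizotinib marks a ligand-dependent, sensitive line. Similar growth in all four conditions indicates Met independence. Drug-sensitive growth without supplement suggests constitutive or autocrine signaling. In that case omit HGF, which may dampen the drug's effect.

**Limits:** Direct evidence is narrow, results elsewhere are mixed, and loss of amplified cells without HGF is an inferred risk. Deriving cells in HGF may itself favor dependence, so use the companion flask to check what your tumor needs.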